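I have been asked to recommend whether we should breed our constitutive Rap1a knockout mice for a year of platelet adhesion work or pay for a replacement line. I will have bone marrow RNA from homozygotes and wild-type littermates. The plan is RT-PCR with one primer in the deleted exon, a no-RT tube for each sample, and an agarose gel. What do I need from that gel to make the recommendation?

Above all, I need to assign any knockout band to its source before I judge the line. True Rap1a knockouts give a band in this assay. Mice carry two transcribed retrocopies of the gene, spliced messages that were reinserted elsewhere in the genome, and both keep my primer sites after the parent's exon is gone. Their RNA needs reverse transcription like any other, so the no-RT tubes will not warn me. If I simply scored presence or absence, I could have us replace perfectly good mice.

I will build the assay to separate parent from copies.

First, I will search mouse genome assemblies with the spliced Rap1a mRNA, pick out matches lacking the parent's introns, and mark the bases that differ.

Second, I will amplify the 1186 bp product covering the coding sequence and much of the 3' untranslated region, making sure one primer falls within our deletion. I will keep DNase treatment and the no-RT tubes to deal with DNA.

Third, I will digest part of each product with NlaIV and run it next to the undigested remainder. The parent yields 213 and 973 bp fragments, while both copies stay full length. Pure parental product, amplified from a verified cDNA clone, gets its own digest to show that cutting went to completion. Parent-copy heteroduplexes can resist the enzyme, so I will not treat the uncut wild-type band as a measure of the copies.

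Fourth, I will sequence anything ambiguous alongside wild-type product, cloning first if the trace is mixed. Since a year's work depends on this, I will also use primers outside the deletion to look for exon-skipped parental message, whose coding potential would need assessing.

Parental fragments in a homozygote will send me to check contamination, genotype and the deletion itself. If they appear only in wild types, and no skipped message turns up, I will recommend breeding our line, however bright its uncut band.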